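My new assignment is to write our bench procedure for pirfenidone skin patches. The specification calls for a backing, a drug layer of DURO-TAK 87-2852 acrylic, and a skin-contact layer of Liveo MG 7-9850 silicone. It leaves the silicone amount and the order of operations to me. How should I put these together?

Ordinarily I'd finish each layer and press them together, but this silicone then parts from the pirfenidone acrylic when the patch is removed. My procedure must have it poured and spread on the dry acrylic, then cured there for 20 minutes at 80 °C. That only holds above 10 mg/cm², so I'll specify 15–20, verified by weighing discs. Wetting by the liquid might explain the better grip, though I don't need the cause to use the fix. I'll make a residue-free glove peel the condition for starting each batch.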